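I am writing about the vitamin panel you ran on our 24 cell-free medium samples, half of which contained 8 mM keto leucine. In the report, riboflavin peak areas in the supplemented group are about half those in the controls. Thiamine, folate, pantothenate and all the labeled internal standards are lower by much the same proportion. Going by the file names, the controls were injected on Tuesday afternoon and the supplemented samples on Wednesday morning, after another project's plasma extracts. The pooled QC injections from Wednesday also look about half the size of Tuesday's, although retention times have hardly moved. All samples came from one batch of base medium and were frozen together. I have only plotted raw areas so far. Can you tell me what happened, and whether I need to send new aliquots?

The instrument most likely lost sensitivity between days, and you probably don't need new aliquots. The internal standards and pooled QCs halved too, which vitamin loss in your medium wouldn't explain. Plasma residue fouling the source is my best guess, since retention times held.

1. Replot each vitamin as a ratio to its labeled internal standard. If QC ratios agree across days within about 15%, compare the groups that way. I expect the difference will largely disappear.
2. Treat vitamins without a matching standard cautiously, because treatment and injection day are confounded.
3. If QC ratios disagree or peaks are too weak, ask for reinjection after source cleaning and a column wash, randomized in one batch with regular QCs.

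Send fresh aliquots only if the leftovers are insufficient or sat warm or in light.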